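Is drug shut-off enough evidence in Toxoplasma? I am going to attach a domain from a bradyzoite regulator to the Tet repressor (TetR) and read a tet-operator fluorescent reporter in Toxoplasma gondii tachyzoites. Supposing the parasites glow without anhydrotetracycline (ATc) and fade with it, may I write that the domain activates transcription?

Not from that alone, because ATc removes the whole protein from the operators. In Plasmodium berghei blood stages, bare TetR can give about as much signal as a fusion that ATc shuts off. Whether it does so in Toxoplasma is unsettled, so assume neither silence nor activity.

Build a single-copy TetR-only line matching your fusion's locus, promoter and reporter. Measure both lines and wild type, with and without ATc. If TetR alone sits at wild-type background, your reading stands. Otherwise, claim activation only when the untreated fusion significantly exceeds untreated TetR alone.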